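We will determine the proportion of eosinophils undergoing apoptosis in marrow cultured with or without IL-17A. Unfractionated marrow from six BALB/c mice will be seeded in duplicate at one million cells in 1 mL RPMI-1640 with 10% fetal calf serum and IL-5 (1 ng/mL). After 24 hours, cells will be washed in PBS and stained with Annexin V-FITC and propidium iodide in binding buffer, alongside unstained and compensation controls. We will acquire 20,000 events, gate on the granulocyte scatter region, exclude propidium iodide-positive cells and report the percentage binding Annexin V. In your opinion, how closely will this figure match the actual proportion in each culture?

The reported percentage describes whichever cells occupy the gate. Marrow granulocytes are predominantly neutrophils and their precursors, and 24 hours in IL-5 is too short to change that. Eosinophils probably make up roughly 5–15% of the region, and neither stain identifies them. Neutrophils also undergo spontaneous apoptosis in culture, whereas IL-5 protects eosinophils.

As an illustration, a gate containing 10% eosinophils with 5% apoptosis and 90% neutrophils with 30% apoptosis would read 27.5%. Doubling eosinophil apoptosis would raise that to only 28%. A modest effect of IL-17A on neutrophil survival, perhaps through accessory cells, could swamp or reverse that difference.

Apoptotic eosinophils can also shrink out of the gate or become propidium iodide-positive, but this undercount is probably much smaller than the error in cell identity.

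The figure will therefore match poorly, mainly reporting neutrophil apoptosis and probably overstating that of eosinophils. The remedy is to add Siglec-F and Ly6G in compatible colours, use a generous scatter gate, and measure Annexin V among Siglec-F-positive, Ly6G-low or negative, high-side-scatter cells. Acquisition should continue until a few thousand eosinophils are collected, with a fluorescence-minus-one control for their autofluorescence and propidium iodide-positive cells reported separately.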